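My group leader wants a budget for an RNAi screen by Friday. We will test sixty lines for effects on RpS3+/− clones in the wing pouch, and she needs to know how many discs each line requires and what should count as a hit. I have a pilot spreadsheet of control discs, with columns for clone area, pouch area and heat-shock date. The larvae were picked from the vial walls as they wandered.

Both answers depend on the control variance, and this pilot probably overstates it. It presumably mixes the sexes, and Minute coverage runs much lower in males. Using it would commit us to needless dissections, while a line that happened to yield mostly males could still pass as an enhancer.

I will budget for a sexed pilot first, then screen females only. With s as the within-batch standard deviation of female coverage, meaning loser area over pouch area, and d as the smallest change we care about, I need roughly n = 16s²/d² discs per group. That gives 80% power at a two-sided 5% level, so correcting for sixty tests will raise the number. Every heat shock must also include female controls, because the baseline moves between batches.

A hit will be a line that differs reproducibly from those controls. Before calling it a modifier of competitive killing, I will measure apoptosis at clone borders and centres in full-depth stacks. The sexes themselves show why, since their coverage differs without any detectable difference in border death.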